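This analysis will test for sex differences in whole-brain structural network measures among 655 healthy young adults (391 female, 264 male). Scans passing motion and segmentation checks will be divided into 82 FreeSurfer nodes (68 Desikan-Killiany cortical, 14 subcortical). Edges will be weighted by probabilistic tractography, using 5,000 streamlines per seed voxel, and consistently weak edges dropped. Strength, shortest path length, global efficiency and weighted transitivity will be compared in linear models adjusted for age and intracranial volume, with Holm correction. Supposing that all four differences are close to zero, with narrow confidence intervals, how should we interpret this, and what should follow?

If this null result later proved wrong despite clean motion and segmentation checks, the likeliest hidden step would be the definition of the network. Node number and boundaries affect all four measures, and 82 large regions absorb short connections that a finer atlas would count. However, the same anatomical scheme applies to both sexes, so shifts in absolute values largely cancel. To hide a substantial global difference, the atlas would need to discard most of it, or introduce an opposing sex bias of matching size across all four measures. A widespread difference in connectivity should survive coarse parcellation. Fine-scale or opposing regional differences could be missed, but those are outside the question asked.

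The other candidate is brain size. Seeding per voxel gives larger brains more streamlines, while longer paths are harder to track, and males have larger brains on average. Adjustment for intracranial volume addresses most of this, and any remainder would have to cancel a real effect closely to yield four near-zero estimates. The correlation between sex and volume also costs precision, but that cost is already included in the intervals. With these group sizes, 95% intervals of roughly 0.2 residual standard deviations either side are plausible, enough to exclude moderate effects.

The result should be read as an informative null: at the same age and intracranial volume, healthy young women and men differ little, if at all, in these four global measures at this resolution. Report the standardized estimates and intervals, stating the largest differences they exclude, since the intervals support the conclusion more directly than Holm-adjusted p-values do. The measures are correlated, so they are not four independent confirmations, and they do not establish that every connection is alike. No reanalysis with another atlas is needed before reporting, and any regional work should follow as a separate question.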